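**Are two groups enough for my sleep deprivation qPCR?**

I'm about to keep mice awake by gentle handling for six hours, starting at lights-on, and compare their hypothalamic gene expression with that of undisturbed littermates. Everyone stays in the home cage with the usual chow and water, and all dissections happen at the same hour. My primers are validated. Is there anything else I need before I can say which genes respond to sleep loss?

**Best answer**

You need food and body weights before settling on two groups. Mice kept awake like this can drop about 5% of their weight beside a full hopper, and the hypothalamus responds to hunger. Their intake may be unchanged or more than doubled. Findings vary between labs, so find out what happens in yours.

Run a pilot with both groups on chow, and measure intake with spillage subtracted. Weigh every mouse at the planned dissection hour on two baseline days and again after treatment. Subtract its own baseline mean, so the daily weight rhythm doesn't fool you.

**If the handled mice eat more,** match intake or take food away from both groups. Keep weighing them, because they could still be burning more than they eat.

**If they lose weight,** pair-feeding won't be enough, since a sleeping mouse on the same ration need not run the same deficit. Do this:

1. Use three groups in home cages with water: undisturbed with chow, deprived with chow, and undisturbed without chow for those six hours.
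2. Try out the fast beforehand, adjusting the restriction until the weight losses match. Record sleep, as hungry mice may stay up.
3. Dissect at the same circadian time with no refeeding. Rebound eating can muddy recovery samples.
4. Estimate the food shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake over the six hours, and treat the total as rough.
5. Consider giving another deprived group palatable food, with sleeping controls on that diet. Confirm that it prevents the loss.

Compare deprived mice directly with each undisturbed group. Your best genes differ from both and keep responding with supplementation, while anything fasting reproduces may be metabolic. Measure corticosterone too, because both treatments raise it and handling stress is still uncontrolled. Weight matching and supplementation are sensible controls, but they have yet to be validated.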